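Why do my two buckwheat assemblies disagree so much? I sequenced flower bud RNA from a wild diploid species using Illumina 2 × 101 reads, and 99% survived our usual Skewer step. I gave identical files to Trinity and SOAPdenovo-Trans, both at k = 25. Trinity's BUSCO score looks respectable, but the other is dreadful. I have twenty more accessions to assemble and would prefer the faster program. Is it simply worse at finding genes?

You can't tell yet, because those programs need different preparation. Keeping 99% of reads suggests very mild trimming. Trinity, like Trans-ABySS, usually does marginally better that way, whereas SOAPdenovo-Trans at k = 25 can drop to about half the BUSCO recovery it achieves after strict trimming.

Go back to the raw files and correct them with Rcorrector. Next, use Trimmomatic with ILLUMINACLIP and your adapter file, followed by SLIDINGWINDOW:4:15 MINLEN:30. Don't skip this because the reads are corrected, and don't back off if only three quarters survive.

Rerun at k = 25 to see what cleaning changed, checking BUSCO, complete open reading frames and the proportion of reads that map back. That check matters because Q15 is a reasonable starting value with fairly narrow evidence behind it.

Trinity may still lead, so also try k = 21 and multiple k-mers. With strictly filtered input, either can close or reverse the gap, although multiple k-mers may give shorter, less accurate transcripts. Pick the winner on this accession before launching the other twenty.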